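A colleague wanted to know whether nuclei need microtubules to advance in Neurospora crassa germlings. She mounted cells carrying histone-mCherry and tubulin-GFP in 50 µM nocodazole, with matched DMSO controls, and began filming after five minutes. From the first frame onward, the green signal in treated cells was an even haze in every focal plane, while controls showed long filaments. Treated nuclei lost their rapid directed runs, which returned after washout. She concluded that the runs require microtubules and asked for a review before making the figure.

Most people would begin with the familiar yeast dose, as she did, and here it was enough. That choice causes trouble when bundles survive a brief treatment and may continue carrying cargo, making a movement look independent of microtubules. This is a real risk in Podospora anserina, where immediate clearance takes about 350 µM. Her green channel, however, shows that the filaments were already gone, in the very cells she scored and at the time she scored them. Raising the dose would only increase the risk of crystals and toxicity.

She should keep 50 µM and finish the analysis as planned. That means reporting the fraction of nuclei making runs and their speeds over whole recordings, with the tubulin images beside them. The matched controls account for the solvent, and recovery after washout argues against lasting damage. Her conclusion is reasonable. Dose requirements are inconsistent across laboratories, so anyone repeating the work with another strain or cell type should look at the tubulin channel again.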